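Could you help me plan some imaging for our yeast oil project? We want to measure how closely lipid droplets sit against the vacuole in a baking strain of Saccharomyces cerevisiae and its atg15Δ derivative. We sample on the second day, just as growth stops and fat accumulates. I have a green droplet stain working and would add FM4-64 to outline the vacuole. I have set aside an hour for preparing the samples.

FM4-64 marks the vacuole only after travelling from the cell surface through endosomes, and that journey lengthens as cultures become stationary. Within your hour, you could end up measuring distances to endosomes.

Budget a chase near 3 hours for the parent, against the half hour used during exponential growth. Expect the atg15Δ derivative to trail behind, with labelling frequently unfinished at that point. The timing is approximate and may differ in baking strains, so inspect each hourly up to 5 hours. Adopt its earliest time with dependable vacuolar rings. If none works, locate vacuoles by transmitted light.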